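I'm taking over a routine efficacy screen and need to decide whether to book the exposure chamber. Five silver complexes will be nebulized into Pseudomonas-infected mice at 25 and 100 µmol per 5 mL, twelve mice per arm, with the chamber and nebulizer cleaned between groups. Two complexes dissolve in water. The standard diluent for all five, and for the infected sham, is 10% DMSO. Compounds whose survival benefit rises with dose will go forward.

Carryover from one aerosol to the next is the familiar objection, and the cleaning step already meets it.

I'm less comfortable with treating the diluent as background. We intend to read a slope across doses, and a background ingredient leaves that slope alone only if it does the same thing at each end. If it hurts more when more drug is present, it can flatten the trend or turn it over. A sham measures the ingredient at zero drug, so it can't tell me.

Here the slope decides which compounds we keep. For water-soluble silver complexes in this infection, 10% DMSO appears to leave little or no benefit at 100 µmol, so that 25 outperforms it. There isn't much evidence and there's no proven mechanism, but our rule could throw out both soluble candidates even if they work well in water.

I won't book yet, because standardizing on DMSO doesn't neutralize it. The soluble two will go in sterile water, and the other three in the lowest common DMSO percentage that keeps their top doses dissolved. I need two infected shams, one per vehicle, running alongside them. The soluble compounds will appear in DMSO only as bridges. I'd like both doses, but will protect the 100 µmol arms from any cuts, since a low-dose bridge can miss the trouble.

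I'll measure benefits against the matching shams and put a confidence interval on the difference between vehicles. At twelve per arm, a nonsignificant result won't clear the solvent. If an insoluble complex does worse at its higher dose, I'll check airway-cell toxicity and consider a DMSO-free formulation before dropping it.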